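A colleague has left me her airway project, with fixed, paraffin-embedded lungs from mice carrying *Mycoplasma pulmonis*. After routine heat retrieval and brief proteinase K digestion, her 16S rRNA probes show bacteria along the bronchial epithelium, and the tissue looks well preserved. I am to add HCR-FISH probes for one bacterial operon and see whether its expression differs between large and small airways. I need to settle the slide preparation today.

Is there any reason her preparation would show rRNA but keep probes from a rarer message? That is a real concern in mycobacteria. Their capsule and anchored mycolic acids shield the peptidoglycan, so I would work inward with glycosidases, detergent, proteases, acid, mycolate esterases and lysozyme, protecting the RNA and saving heat for the end.

These organisms, however, are mycoplasmas. They have neither mycolic acids nor peptidoglycan. The esterases and lysozyme would have no wall to open, and hours of additional incubation would put RNA and morphology at needless risk.

I'll therefore keep her preparation. I will dewax, rehydrate, retrieve and digest briefly as she did, then prehybridize, probe and amplify normally. Large and small airways will be imaged with identical settings, using 16S to locate the bacteria.

Pretreatments give mixed results from one lab to another, so my first run will include a bacterial mRNA known to be expressed, an uninfected lung and a slide without probes. If those behave, I'll stain the rest.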